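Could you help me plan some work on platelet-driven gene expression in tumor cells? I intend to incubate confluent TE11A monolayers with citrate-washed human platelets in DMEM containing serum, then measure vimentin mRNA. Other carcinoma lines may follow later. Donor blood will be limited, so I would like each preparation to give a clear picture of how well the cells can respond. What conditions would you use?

I would change one thing from routine culture, because ordinary DMEM gives a real but understated response. In confluent TE11A cells, 2 mM EGTA, a calcium chelator, strengthens the induction of vimentin mRNA by platelets. More than 3 mM almost abolishes it.

You may wonder why it helps. Calcium in the medium might let platelets activate before they reach the cells, or EGTA might loosen junctions and improve access. Both are only possibilities, and you need not choose between them for a vimentin measurement, although the second would matter in an adhesion study.

Replace the medium, add 2 mM EGTA, and follow at once with platelets at about 2 × 10⁷/mL. Include EGTA-only controls. After 18–20 hours, rinse away the platelets and collect RNA.

For each later line, try EGTA equimolar with the medium's calcium against no EGTA, using the same platelets, replicate wells on one plate, and matching no-platelet controls. Retain it wherever induction improves by more than the replicate scatter while the baseline holds steady.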